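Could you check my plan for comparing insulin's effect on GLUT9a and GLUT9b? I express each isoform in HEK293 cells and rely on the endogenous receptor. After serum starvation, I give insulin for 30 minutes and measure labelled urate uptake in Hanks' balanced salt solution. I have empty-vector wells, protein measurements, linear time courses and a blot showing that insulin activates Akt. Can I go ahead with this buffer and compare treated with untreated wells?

Your counts reflect urate entering through GLUT9 plus the cells' background uptake, with insulin acting through the host cell's receptor. When that host is a Xenopus oocyte, even 2 mM external K⁺ can conceal stimulation and distort isoform rankings, which calls for treatment and uptake in K⁺-free medium. You are using human cells, so that oocyte behaviour gives you no reason to alter the buffer. Your blot also shows that the signal gets through.

Go ahead in Hanks' solution. Run vehicle and insulin wells for both isoforms and the empty vector on each plate, and stop uptake within the linear interval. Normalize to protein, then subtract the empty-vector value for the matching treatment, since insulin could affect native transport too.

Report basal and stimulated uptake, with their ratio and difference. Treat independent transfections as your replicates, and test the isoform-by-insulin interaction to compare responses. Check expression levels before attributing a larger absolute gain to the isoform itself. If the effect is small, report it as small in these cells, with its confidence interval.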